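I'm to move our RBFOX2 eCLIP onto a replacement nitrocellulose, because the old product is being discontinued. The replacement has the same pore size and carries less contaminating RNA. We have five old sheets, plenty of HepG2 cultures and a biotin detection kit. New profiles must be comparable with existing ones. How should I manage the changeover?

This swaps a material that everyone regards as a bystander. But dilute molecules meeting a large surface often stay there, and a specification sheet won't say how many. I remember that a sugar-chain-rearranging enzyme can seem sluggish on cellulose, probably because the fibres immobilise it. There, sticking lowers the reading. I'll be measuring the solid itself, so any loose RNA it holds will raise mine, and I might congratulate myself on better crosslinked yield.

Being cleaner doesn't mean retaining less, and can go with retaining more. Non-crosslinked RNA stays on nitrocellulose to a product-dependent extent, for reasons not established, giving roughly 8% of the signal and at times over 20%.

I'll spend the old sheets on an overlap. Equal crosslinked and non-crosslinked pulldowns will be biotin-labelled and divided between both products. I'll measure the excision region below saturation, subtract local background, and look into ratios under about five. Then I'll make replicate libraries on each. Such background seldom shifts profiles much, so if peak enrichment over size-matched input agrees across membranes as closely as across replicates, with similar peak recovery and abundant-RNA enrichment, I'll switch.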